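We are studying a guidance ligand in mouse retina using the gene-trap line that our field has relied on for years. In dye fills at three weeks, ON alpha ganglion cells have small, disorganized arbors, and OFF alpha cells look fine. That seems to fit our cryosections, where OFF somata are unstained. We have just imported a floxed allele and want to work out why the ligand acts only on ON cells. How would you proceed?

First test whether OFF cells really are exempt. Transcripts can splice around a trap, and the remaining ligand may satisfy one cell type while another fails badly.

1. Provided your floxed allele disrupts the coding sequence early, mate carrier males with Sox2-Cre females to obtain a germline deletion.
2. Backcross for about five generations, selecting against Cre, and intercross. With normal viability, 40 pups give about a 90% chance of at least six nulls and six wild types.
3. Verify protein loss on a western blot with a validated antibody.
4. Fill both cell types in nulls, trap homozygotes and wild types at matched age and background, analyzing heterozygotes separately. This comparison matters most, because an OFF defect in nulls would overturn the selectivity.
5. Revisit expression at several ages with a tagged allele, imaging whole cells. A slice through the soma can miss protein near the dendrites.

Your trap may prove to be a true null. A milder phenotype would be only indirect evidence of leakage, so assay correctly spliced transcript and full-length protein too.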